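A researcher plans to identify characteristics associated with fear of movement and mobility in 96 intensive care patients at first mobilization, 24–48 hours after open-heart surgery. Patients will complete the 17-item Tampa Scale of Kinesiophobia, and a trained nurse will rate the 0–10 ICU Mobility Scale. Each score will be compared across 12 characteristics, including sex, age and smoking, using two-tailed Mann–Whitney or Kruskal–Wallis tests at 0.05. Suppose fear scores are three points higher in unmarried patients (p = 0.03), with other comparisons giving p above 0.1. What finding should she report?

She should report that no characteristic was convincingly associated with fear of movement or mobility, and describe the three-point difference in unmarried patients as exploratory.

Twelve characteristics and two outcomes make 24 tests. With no real associations, she would expect about one significant result, and the chance of at least one would be roughly 70% if the tests were independent. A lone p = 0.03 fits that pattern. Even correcting only for the 12 fear comparisons gives a Bonferroni-adjusted p of 0.36.

She should present all comparisons with effect sizes and confidence intervals, since 96 patients cannot exclude modest associations. Marital status could then be a prespecified hypothesis in a new sample.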